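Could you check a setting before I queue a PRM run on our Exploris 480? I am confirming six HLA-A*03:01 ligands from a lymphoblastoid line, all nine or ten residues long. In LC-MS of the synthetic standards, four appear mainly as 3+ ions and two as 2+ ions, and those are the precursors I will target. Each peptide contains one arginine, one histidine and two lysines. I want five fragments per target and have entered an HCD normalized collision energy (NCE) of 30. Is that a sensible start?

Yes, start at 30. A much lower energy becomes likely when a precursor's charge exceeds its count of arginines, lysines and histidines. The spare proton probably eases backbone cleavage, and the optimum can fall to the mid-teens even when five fragments are needed. Your peptides each have four basic residues and carry at most three protons, so none has a spare, and the usual starting range of 26 to 30 applies. Record reference spectra of the standards at your setting, choose your five fragments, and run the samples the same way.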